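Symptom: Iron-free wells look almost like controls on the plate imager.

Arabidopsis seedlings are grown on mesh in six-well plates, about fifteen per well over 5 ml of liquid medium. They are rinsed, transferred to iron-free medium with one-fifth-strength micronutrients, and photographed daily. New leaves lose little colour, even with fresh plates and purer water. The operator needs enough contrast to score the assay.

Likely cause: Weak contrast can arise when each seedling has little manganese and zinc. Both enter through the activated iron-uptake system and apparently contribute to yellowing. Crowded wells and dilute medium restrict them, which cleaner water cannot remedy.

Action: Restore both to normal Hoagland concentrations and thin the seedlings, treating controls alike. Plate densities are not established, so test several, including single plants in separate vessels of 100 to 400 ml, and choose by extracted chlorophyll. If colour persists, assay leaf iron, zinc and manganese before pursuing contamination.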